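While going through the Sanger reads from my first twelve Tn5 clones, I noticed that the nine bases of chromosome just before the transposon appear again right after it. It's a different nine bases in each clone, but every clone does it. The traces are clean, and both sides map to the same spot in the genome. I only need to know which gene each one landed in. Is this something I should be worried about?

No, that's exactly what a normal Tn5 insertion looks like. The transposase joins the transposon to the two target strands nine bases apart, and the cell fills in the gaps, leaving a copy of those nine bases on each side. This is called a target site duplication. The sequence differs between clones because each landed somewhere different, and finding it on both sides is good evidence of a clean, single transposition event at that site.

To assign the genes:

- Trim off the transposon sequence, including its 19-base end, and BLAST the remaining flank against your strain's genome. Usually 50 to 100 good bases is plenty.
- Look up the base right next to the transposon in the annotation. Use that junction, since the rest of the read may run into a neighbouring gene.
- Record the gene, coordinate and transposon orientation. The two flanks will overlap by nine bases on the reference, so pick one convention, such as the first base of the duplication.

If an insertion falls between genes, note both neighbours, as it may have hit a promoter. For future clones, sequencing one side is enough to identify the gene.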